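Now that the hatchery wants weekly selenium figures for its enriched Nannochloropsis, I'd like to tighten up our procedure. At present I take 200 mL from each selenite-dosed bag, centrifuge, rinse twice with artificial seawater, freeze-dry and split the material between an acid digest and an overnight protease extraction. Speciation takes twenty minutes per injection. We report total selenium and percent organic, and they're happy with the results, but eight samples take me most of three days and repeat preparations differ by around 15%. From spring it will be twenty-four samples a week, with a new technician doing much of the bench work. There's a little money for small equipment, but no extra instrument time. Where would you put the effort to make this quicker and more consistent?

I'd put the effort into harvesting and splitting the biomass. Residual salt and uneven powder are the likeliest sources of your 15%, since dried seawater adds variable weight. Rinse twice with 0.5 M ammonium formate, which is roughly isotonic and largely leaves during freeze-drying, then homogenise before weighing.

Plain rinses can also leave surface selenite, raising the total and lowering percent organic. Phosphate probably displaces it, so on one split harvest, try three cold centrifugal washes in 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate (pH 7.5) before the formate. The benefit for Nannochloropsis is uncertain, so adopt them only if selenite in the extracts falls while organic peaks hold steady.

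Spend the money on a small bead mill, because Nannochloropsis has a tough wall and inconsistent breakage gives inconsistent extraction. Start with 20 mg portions, 0.5 mm beads and one-minute bursts with cooling, adding bursts until recovery levels off. Fix the enzyme ratio and incubate for 16 hours at 37 °C with mixing. A repeating pipette would be my next purchase.

Process all twenty-four together, harvesting and drying on day one, digesting and extracting on day two, and measuring on day three. Include a blank, a duplicate and a portion of one large, frozen control batch every week, which also makes good training material.

Instrument time will be tight, as twenty-four injections take eight hours before standards. Try a shorter column or faster gradient, checking resolution. Failing that, ask whether weekly totals with speciation on a rotating eight would do. Avoid calculating organic selenium as total minus inorganic, which counts unextracted and elemental selenium as organic.

Before spring, compare both procedures on two batches and warn the hatchery that removing salt will raise selenium per gram, while removing surface selenite would lower it and raise percent organic.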